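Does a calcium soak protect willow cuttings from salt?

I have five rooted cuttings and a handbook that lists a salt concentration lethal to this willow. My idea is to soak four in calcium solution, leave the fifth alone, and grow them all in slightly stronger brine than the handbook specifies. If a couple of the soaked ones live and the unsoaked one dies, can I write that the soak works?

No. That outcome gives a one-sided Fisher's exact p-value of 0.6, so you could only report the counts as inconclusive. The handbook figure might trace back to one plant, and even stronger brine could leave half your cuttings alive unaided. Your control's death would then be a coin toss. Assume that some unsoaked cuttings will survive until your own runs show otherwise. Root more, randomize at least six to each group, salt them together and compare survival. Six detects only huge effects, and separating 90% from 50% takes about 26 per group.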